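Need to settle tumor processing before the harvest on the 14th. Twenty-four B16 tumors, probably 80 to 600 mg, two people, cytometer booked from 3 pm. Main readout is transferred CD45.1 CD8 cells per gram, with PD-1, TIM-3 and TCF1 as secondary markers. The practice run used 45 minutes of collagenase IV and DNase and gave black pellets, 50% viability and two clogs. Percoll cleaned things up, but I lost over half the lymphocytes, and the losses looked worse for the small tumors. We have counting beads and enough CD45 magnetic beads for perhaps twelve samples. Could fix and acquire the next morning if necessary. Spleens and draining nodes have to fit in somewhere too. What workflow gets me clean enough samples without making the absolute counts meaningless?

I'd split each digest, counting from a small unenriched aliquot and phenotyping the rest, so cleanup losses never affect your counts. Plan to fix and acquire next morning, since TCF1 needs intranuclear staining anyway.

Weigh each tumor, mince, and digest up to 200 mg, recording that weight. Try 1 mg/mL collagenase IV with 0.1 mg/mL DNase for 25 minutes at 37°C, shaking, in batches of eight. Quench with cold buffer containing serum and EDTA, strain at 70 µm, and make up to a known volume.

Take 5 to 10% for viability dye, CD45.1, CD45.2 and CD8, then fix without washing and add counting beads before acquisition. Run dilute with a fluorescence threshold that retains beads and donor cells. Cells per gram equals cell events divided by bead events, times beads added, divided by both the fraction sampled and grams digested.

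Stain the remainder directly, using Fc block, fixable viability dye and a Foxp3 buffer kit, and refilter at 40 µm before running. Rehearse on one spare tumor. If it still clogs, use Percoll on every phenotyping fraction or, better, buy enough CD45 beads for all 24, since mixing methods confounds comparisons.

Have one person handle tumors while the other mashes spleens and nodes, kept on ice. Use the 3 pm slot for controls and counting tubes.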